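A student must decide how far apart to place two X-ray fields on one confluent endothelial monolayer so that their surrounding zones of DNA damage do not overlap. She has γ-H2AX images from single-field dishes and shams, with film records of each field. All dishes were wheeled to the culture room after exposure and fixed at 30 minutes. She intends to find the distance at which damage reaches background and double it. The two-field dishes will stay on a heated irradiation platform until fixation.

**Question 1. Can her existing images set the spacing?**

They may give too small a gap. Cells appear to regenerate the damage signal through ATP release, IP3 and calcium, so simple diffusion does not bound its reach. Wheeling a dish likely mixes away the messengers that build up above the cells and sustain this relay. Her profile could therefore meet background sooner than it would on the platform. Subtracting wheeled shams does not help, since they had no radiation-induced signal to lose.

**Question 2. How should she obtain the distance she needs?**

She should repeat the single-field exposure with dishes left warm and still, in unchanged medium, until fixation at 30 minutes. Alongside them she should run wheeled dishes, giving each group matched shams.

She can place the border at two thirds of maximum film intensity, after checking that a dose at the film's detection limit causes no response. For each distance bin, excess damage is 100 × positive nuclei / total nuclei, minus the sham percentage. She should verify the scoring against foci counts at high magnification.

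Stationary excess minus wheeled excess, over a band chosen beforehand, shows how much her old routine missed. The reach, R, is the distance beyond which the stationary excess stays below a preset tolerance. The gap between field edges should exceed 2R, with a margin for variation among dishes.

**Question 3. Could she simply scale up the old distance and use it for all future work?**

No general correction factor exists. Support for the movement effect is limited, and it may differ with cell type, density or time. Damage can also keep rising for a few hours, so she needs a stationary profile for each planned fixation time. She should treat 2R as a starting point and check the midpoint in actual two-field dishes.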